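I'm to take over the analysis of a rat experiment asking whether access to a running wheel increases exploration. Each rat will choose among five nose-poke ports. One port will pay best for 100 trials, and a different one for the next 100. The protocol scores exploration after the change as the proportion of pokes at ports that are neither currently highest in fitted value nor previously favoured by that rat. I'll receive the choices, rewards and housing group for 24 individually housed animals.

I first need to be clear about what enters the numerator. Reversal scores become ambiguous when there are only two options. After the values cross, the lower-valued option is also the old favourite, so an animal repeating its earlier behaviour gets credited with exploring.

Here there are five ports, and the protocol leaves out both the current best and any earlier favourite. A rat that returns to its original port for dozens of trials adds nothing to the count. The pokes that do count are departures from both its best estimate and its past preference, which is the behaviour I've been asked to compare. I can use the planned score.

My steps will be as follows.

1. I'll put each rat's trials in order and identify its previously favoured ports as the protocol specifies.
2. I'll fit the usual learning model. The chosen port's value changes by Q ← Q + α(r − Q), with r equal to 1 for a pellet and 0 otherwise. The probability of choosing a port is proportional to exp(βQ), and I'll estimate α and β by maximum likelihood.
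3. For each trial after the change, I'll find the highest-valued port, using the values as they stood before that poke.
4. I'll mark the poke as exploratory if it went to neither that port nor a previous favourite.
5. I'll divide each rat's marked pokes by its completed trials after the change.
6. I'll compare the wheel and control groups, treating the rat as the independent unit, and calculate the difference in mean proportions with a 95% confidence interval.

The figure will show one point per animal. I'll state the scoring rule in its legend and report the group difference as the effect of wheel access on exploration of the other ports.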